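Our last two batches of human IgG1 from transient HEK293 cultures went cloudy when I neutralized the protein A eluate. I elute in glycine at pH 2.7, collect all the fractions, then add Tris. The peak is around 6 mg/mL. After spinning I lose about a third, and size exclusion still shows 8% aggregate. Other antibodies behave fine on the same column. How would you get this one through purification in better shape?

My best bet is that this antibody partly unfolds while waiting at pH 2.7, then aggregates on neutralization. I would make the elution milder and shorter.

1. Elute with 50 mM acetate at pH 3.5, which releases most human IgG1s. If it tails, try pH 3.3 or add 0.2 M arginine before setting the pH.
2. Collect into tubes already containing 1 M Tris pH 8, mixing each promptly. Titrate blank buffer first to find the volume giving pH 5.5 to 6, since overshooting toward the antibody's pI is the next likeliest cause.
3. Keep the peak below about 2 mg/mL by loading less or collecting into diluent.
4. Exchange into 20 mM histidine, 150 mM NaCl, pH 6, and polish by preparative size exclusion.

Before committing a batch, split a small pH 3.5 eluate. Bring one portion straight to pH 5.5, another to pH 7.5, and hold a third at pH 2.7 for your usual time before bringing it to 5.5. Compare turbidity, soluble recovery and size exclusion. Damage in the held sample implicates acid, while clouding at 7.5 suggests poor solubility or precipitating host contaminants. A gel of the pellet separates those two.

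If all three contain aggregate, it probably formed in culture, so harvest earlier and check for an unpaired cysteine. If even pH 3.5 is too harsh, use a near-neutral, high-salt gentle elution buffer.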